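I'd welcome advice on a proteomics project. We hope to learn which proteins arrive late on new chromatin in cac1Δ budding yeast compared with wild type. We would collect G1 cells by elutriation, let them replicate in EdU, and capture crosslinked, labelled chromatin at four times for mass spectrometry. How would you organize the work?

Begin at the flow cytometer. In cac1Δ, an EdU dose acceptable to wild type may engage the checkpoint and seriously impede S phase, so your protein differences could reflect labelling stress.

Divide each strain's elutriated cells between medium with your intended EdU dose and medium without. Follow DNA content, adding a Rad53 phosphorylation blot if practical. Equal mutant slowness in both media means checking the strain or G1 preparation. If EdU disrupts either strain, try less exposure and test again, since isotope labelling would sacrifice your capture handle. Start the pull-downs when both replicate undisturbed.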